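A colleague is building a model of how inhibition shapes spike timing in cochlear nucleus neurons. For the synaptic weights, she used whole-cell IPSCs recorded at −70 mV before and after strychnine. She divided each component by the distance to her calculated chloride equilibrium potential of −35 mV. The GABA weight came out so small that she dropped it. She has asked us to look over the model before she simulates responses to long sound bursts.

GABA-A and glycine IPSCs in one dialysed cell can reverse 10–15 mV apart, and up to about 30 mV negative to calculated ECl. Her weights assume that both had 35 mV of driving force. If the GABA current had only a few millivolts, she has discarded a substantial conductance, and its sustained time course could matter greatly during long bursts.

The simulations should wait for new weights. In each cell, she should evoke IPSCs from about −105 to +15 mV in control solution, in strychnine, and with gabazine added to confirm full block. After subtracting baselines, she should average over one fixed window and correct voltages for junction potential and series resistance. The strychnine curve represents GABA, and control minus strychnine at matched voltages represents glycine. Spline fits then give each reversal at the zero crossing and each conductance as the slope at −60 mV. The model needs both quantities for both receptors.

Reports of unequal reversals are mixed, so her own curves must decide. Even these may underestimate distal synapses.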